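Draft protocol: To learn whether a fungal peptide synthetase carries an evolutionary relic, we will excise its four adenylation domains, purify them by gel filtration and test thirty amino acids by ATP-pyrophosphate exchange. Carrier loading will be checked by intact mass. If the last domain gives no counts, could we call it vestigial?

Comments: This infers lost function from one missing response. Whenever a response needs an additional event, active samples can score as dead. Vaccine virus, for instance, is undercounted in cells that it infects without obvious damage.

Here the additional event is reversal of adenylation. A functional domain can give no exchange, probably because its reaction is effectively one-way, so your relic might be working.

1. Before concluding, rescreen all thirty by hydroxylamine trapping, which needs only the forward reaction. Use 10 µM enzyme and 150 mM hydroxylamine for 16 hours at 30 °C.
2. Add acidic ferric chloride and read at 540 nm against no-enzyme and no-amino-acid controls.
3. Confirm hits by mass with about two equivalents of amino acid and ATP, since some domains attach several residues and hide the single shift.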